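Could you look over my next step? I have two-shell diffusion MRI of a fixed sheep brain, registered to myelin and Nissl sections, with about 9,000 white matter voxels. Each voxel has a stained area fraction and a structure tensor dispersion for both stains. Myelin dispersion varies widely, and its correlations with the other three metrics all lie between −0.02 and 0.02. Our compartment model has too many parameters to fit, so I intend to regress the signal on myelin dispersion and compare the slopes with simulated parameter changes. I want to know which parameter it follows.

Your single regression is fine. It goes wrong when dispersed voxels also hold less myelin, because the slope then inherits a small spherical mean shift and resembles extra-axonal space replacing axons. Your dispersion is essentially uncorrelated with the other metrics, so a joint fit would return practically the same slopes.

Go ahead and regress each shell's l=0 and l=2 invariants on centred myelin dispersion, keeping the intercept as your baseline. Multiply the slopes by the 0.1th to 99.9th percentile range of dispersion to get Δy, and bootstrap voxels for its covariance C.

Next, draw about 20,000 parameter sets suited to fixed tissue. Perturb each parameter, moving fractions in opposing pairs, and learn the signal derivative's mean μ and covariance Σ at your baseline. Score candidates with Δy ~ N(aμ, a²Σ + C), integrating over positive and negative change sizes a, and normalise.

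Before naming the winner, plot its prediction against your measurements and compute the chi-squared distance, since even a poor match can rank first. Remember that unstained features remain outside the analysis.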